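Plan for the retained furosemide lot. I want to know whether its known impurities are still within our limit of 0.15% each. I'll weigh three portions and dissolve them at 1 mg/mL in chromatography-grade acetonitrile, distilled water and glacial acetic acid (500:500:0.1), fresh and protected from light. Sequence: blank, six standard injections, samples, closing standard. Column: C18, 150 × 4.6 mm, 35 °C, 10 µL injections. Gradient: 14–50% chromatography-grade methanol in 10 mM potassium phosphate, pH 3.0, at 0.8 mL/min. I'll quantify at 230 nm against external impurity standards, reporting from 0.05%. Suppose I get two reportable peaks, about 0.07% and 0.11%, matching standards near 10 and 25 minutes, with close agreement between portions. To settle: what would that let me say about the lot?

The lot would meet our limit of 0.15% for each known impurity. Two are present at about 0.07% and 0.11%, and the others covered by the standards are below the 0.05% reporting threshold, provided the run passes its normal suitability checks.

At 1 mg/mL, those peaks correspond to 0.7 and 1.1 µg/mL, against a limit of 1.5 µg/mL. The larger would have to be underestimated by more than a quarter to conceal a failure, well beyond the few percent relative error expected. Six standard injections establish precision, the closing standard checks drift, and agreement among three portions shows that sampling and preparation are repeatable. Using each impurity's own standard accounts for its response at 230 nm.

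Could the solvent or a reagent contaminant be contributing to either peak? Acetic acid absorbs weakly at this wavelength, but it is only about 0.01% of the diluent and elutes near the solvent front, at roughly two to three minutes, far from 10 and 25. The organic solvents are chromatography grade, and any retained contaminant from the diluent or eluent would appear in the blank already in the sequence. Extra absorbance would also inflate the results, so it could not turn a failing lot into a passing one.

I'll record the two impurities by their matching standards at 0.07% and 0.11%, and the retained lot as within the known-impurity limit on the test date.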